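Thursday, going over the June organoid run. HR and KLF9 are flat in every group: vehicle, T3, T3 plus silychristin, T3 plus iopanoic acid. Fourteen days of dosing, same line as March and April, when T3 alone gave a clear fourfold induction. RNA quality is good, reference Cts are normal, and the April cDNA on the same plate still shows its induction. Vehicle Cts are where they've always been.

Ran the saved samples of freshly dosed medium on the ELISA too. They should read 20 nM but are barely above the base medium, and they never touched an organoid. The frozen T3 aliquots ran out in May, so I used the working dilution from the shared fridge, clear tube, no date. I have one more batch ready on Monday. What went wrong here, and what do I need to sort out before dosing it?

The fridge T3 is almost certainly the problem. Fresh medium had barely any added T3, and the April cDNA clears the qPCR. The dilution probably degraded or stuck to the tube, though it could have been mislabeled, or I could have assumed the wrong concentration.

Before Monday:

- Today, I'll check my June dilution arithmetic and find or order T3 powder. The sodium salt at 0.67 mg/mL in DMSO gives 1 mM, to freeze in single-use amber aliquots.
- On Friday, I'll make a 100 µM intermediate and add 10 µL to 50 mL of medium for 20 nM. I'll run that on the ELISA beside base medium and medium dosed from the fridge tube, diluted into range.
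- If only the new preparation reads about 20 nM above base, I can dose, with matched DMSO in the vehicle. If both read low, I'll spike a kit standard into medium to separate poor assay recovery from a preparation error. If both read correctly, my June dosing step is the suspect.

If it's unresolved by Monday, I'll delay dosing rather than spend the batch. Otherwise, I'll save medium at each feed and check HR and KLF9 in spare organoids at 48 hours, to catch a failure early.

June says nothing about either inhibitor with T3 and needs repeating. I'll also pull the fridge tube and warn anyone who has used it.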